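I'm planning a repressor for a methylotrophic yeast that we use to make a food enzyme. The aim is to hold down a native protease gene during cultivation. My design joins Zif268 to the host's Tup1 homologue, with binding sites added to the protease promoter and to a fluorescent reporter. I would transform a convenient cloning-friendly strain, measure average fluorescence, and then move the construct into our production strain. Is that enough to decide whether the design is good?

Judging a repressor by average fluorescence in a convenient strain is common, but it overlooks both growth in the final host and cells that escape repression. In Saccharomyces cerevisiae, Zif268–Tup1 can leave transformants too small to pick after more than a week, even at moderate expression, whereas TetR–Tup1 allows normal colonies. Your yeast may behave differently, so look for that defect before either adopting or discarding your design.

Transform the production strain itself with four constructs in parallel: empty vector, your fusion, a binding-dead version of it, and the equivalent TetR fusion. Compare colony sizes at three days. The empty vector defines normal growth, the binding-dead protein shows whether any harm requires DNA binding, and the TetR fusion tests a replacement. Then measure single-cell fluorescence from a reporter carrying the appropriate binding sites.

Keep your fusion if growth is normal and nearly all cells are repressed relative to empty vector. Otherwise, move to TetR with tet operators, provided it passes the same checks in your host.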